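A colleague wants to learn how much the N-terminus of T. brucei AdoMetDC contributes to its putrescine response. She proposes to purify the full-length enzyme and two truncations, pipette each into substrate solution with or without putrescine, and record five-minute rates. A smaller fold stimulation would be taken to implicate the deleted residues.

The order of additions should change. This enzyme's activity with putrescine reportedly becomes complete after preincubation, while its basal rate is untouched, so her design risks understating stimulation and obscuring differences between constructs. A deletion can leave only about a threefold response, against about 20-fold for intact enzyme, and a small remainder would be easy to overlook. She should confirm that the truncations keep their basal activity when warm, shortening the incubation if necessary. I recommend holding each construct at 37°C for 2 h, with and without 4 mM putrescine, before supplying substrate.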